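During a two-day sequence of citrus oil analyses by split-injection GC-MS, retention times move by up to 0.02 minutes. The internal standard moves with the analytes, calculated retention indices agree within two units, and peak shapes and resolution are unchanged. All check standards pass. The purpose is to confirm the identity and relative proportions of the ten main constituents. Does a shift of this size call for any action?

No action is needed. A shift of 0.02 minutes is just over a second, which is normal variation over a two-day sequence. The internal standard moves with the analytes, and retention indices within two units, unchanged resolution and passing checks all show a stable system.

Confirm the ten constituents by their mass spectra and retention indices, and report their relative proportions as usual. There is no reason to rerun samples, recalibrate or trim the column. Keep the observed range with the QC record as a benchmark for later sequences.

Investigation would only be warranted if a future shift kept growing, moved peaks outside their identification windows, or came with poorer peak shapes or failed checks. In that case, start with the septum and carrier gas flow.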